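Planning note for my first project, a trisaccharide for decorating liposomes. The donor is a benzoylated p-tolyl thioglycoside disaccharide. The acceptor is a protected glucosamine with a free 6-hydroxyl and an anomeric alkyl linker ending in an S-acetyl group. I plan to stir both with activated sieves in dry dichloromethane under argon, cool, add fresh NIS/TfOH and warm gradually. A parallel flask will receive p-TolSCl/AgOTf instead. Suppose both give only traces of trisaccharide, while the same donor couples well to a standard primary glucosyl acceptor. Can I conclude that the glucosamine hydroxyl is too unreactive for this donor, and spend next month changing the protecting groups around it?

The proposed conclusion requires that the donor be competent, that the acceptor survive the conditions, and that two failed promoters amount to independent tests of its hydroxyl. Successful coupling to the glucosyl acceptor establishes the first point and makes wet solvent or poor reagents unlikely. A primary 6-hydroxyl is usually a good nucleophile, although an acetamide, if that is the nitrogen substituent, can impair glycosylation.

Survival of the acceptor is less secure. Both promoters work by attacking sulfur, and this acceptor carries a sulfur that the standard acceptor lacks. A thioester is less nucleophilic than a thioether and survives some glycosylations, but the competing donor is itself deactivated by its benzoyl groups. Iodonium or sulfenyl electrophiles could therefore attack the S-acetyl group during warming, consuming promoter and converting the linker to a sulfenyl iodide or disulfide. The activated acetyl group could even transfer to the 6-hydroxyl and cap it. A perfectly reactive alcohol would then give only traces of the intended trisaccharide in both flasks, while the control coupling worked well.

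The two failures thus share a possible cause that changing the ring protecting groups would leave in place. Whether it dominates here cannot be known from the yields, but it can be tested in a day or two. The successful glucosyl coupling should be repeated with one equivalent of a simple alkyl thioacetate added, and the failed mixtures examined by LC-MS for intact acceptor, disulfides and O-acetylated acceptor. Inhibition or linker damage would favour carrying a chloroalkyl linker through the glycosylation and introducing thioacetate afterwards. An unaffected control together with intact acceptor would justify attention to the glucosamine protection.

The hydroxyl cannot yet be called too unreactive, and starting the protecting group changes before testing the linker carries a substantial risk of wasting the month.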